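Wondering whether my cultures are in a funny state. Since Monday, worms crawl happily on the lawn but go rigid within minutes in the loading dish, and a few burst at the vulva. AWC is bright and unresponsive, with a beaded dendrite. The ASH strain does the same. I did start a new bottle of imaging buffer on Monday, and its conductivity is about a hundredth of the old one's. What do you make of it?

Your cultures are probably fine. The new buffer is almost certainly close to plain water, and the worms are suffering hypo-osmotic shock. A hundredth of the conductivity means roughly a hundredth of the salt. Water enters and raises their internal pressure, which explains the rigidity and bursting, while bright, unresponsive neurons with beaded dendrites are injured and loaded with calcium. Healthy crawling on the lawn and the same trouble in two strains both fit.

There are a few likely ways it happened:

- The salts or concentrated stock were left out, or a water bottle was mislabeled.
- A dilution went wrong, such as treating working buffer as a 100× stock.
- Someone made a unit error when weighing or pipetting.

Set that bottle aside and make a fresh batch from your usual recipe. Don't try to rescue it with salt, since you don't know what else is missing. Check that conductivity and pH match the old buffer, and measure osmolarity if you can, because conductivity won't detect missing sucrose or sorbitol. If the new batch also reads low, remake the stocks from powder.

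Replace everything prepared from Monday's bottle, including odor dilutions, dye and any paralytic, then flush the reservoirs, tubing and chip. Check whether anyone else has used it, too.

To confirm, put about ten worms from one plate into a drop of the suspect buffer and ten into the old or remade buffer, and watch for 15 minutes. Only those in the suspect buffer should stiffen. Then image a few fresh animals, looking for smooth dendrites, normal resting fluorescence and an AWC rise on odor removal. If worms stiffen in good buffer too, try a clean dish without paralytic before blaming the cultures.

Exclude all recordings made with the bad bottle, even those that look normal, and don't reuse the exposed worms. Writing the conductivity on each new bottle will catch this next time.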